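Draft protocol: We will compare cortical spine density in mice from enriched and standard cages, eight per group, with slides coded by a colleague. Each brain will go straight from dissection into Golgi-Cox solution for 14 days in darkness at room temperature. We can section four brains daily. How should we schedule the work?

Comments: Observer bias is the obvious concern, but the coding handles it.

The fortnight on the bench also catches the eye, because unstabilised specimens can deteriorate while they wait. For that to spoil a stain, decay must outrun preservation. It does so in thawed, unfixed human brain, which digests itself when warm and needs impregnating on ice. These mouse brains, however, are immersed fresh, with no post-mortem storage or thawing. That is the textbook use of room-temperature Golgi-Cox, so the schedule can rest on the usual 14 days.

1. Dissect four mice daily for four days, two from each group.
2. Impregnate at room temperature as drafted.
3. Move each batch to sucrose on its own day 14.
4. Section batches in order, after equal times in sucrose.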